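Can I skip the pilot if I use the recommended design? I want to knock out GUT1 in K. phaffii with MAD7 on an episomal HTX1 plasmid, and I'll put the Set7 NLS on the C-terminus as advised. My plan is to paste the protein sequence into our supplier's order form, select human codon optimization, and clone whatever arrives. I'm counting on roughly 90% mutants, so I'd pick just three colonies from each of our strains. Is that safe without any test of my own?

Ordering from the protein sequence means that the supplier will generate its own human codon optimization, and you don't know how well that version edits. Set7 is the right starting tag, since human-codon MAD7 gives few or no GUT1 mutants with SV40 and far more with Set7. But even with Set7, editing ranges from about a fifth to nine-tenths of colonies, because human codon optimizations differ in how well they work. At the low end, three picks would miss the mutant in about half your strains.

Do it this way:

1. Find a human-codon MAD7 DNA sequence that already edits well with Set7. Order that exact sequence with vendor optimization switched off, and check the final order against it. If you can't get one, order several human-codon versions to compare. Don't assume yeast codons are safer, as MAD7 with K. phaffii codons can fail with Set7 yet edit with SV40.
2. Fuse the Set7 NLS to the C-terminus, and build a matching plasmid with SV40 in its place.
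3. Give both Inscripta's E. coli guide scaffold and the same proven GUT1 guide with a TTTN PAM.
4. Transform 100 ng of each plasmid side by side.
5. Pick about 40 colonies at random from each transformation. Count as mutants those that grow poorly on 1% glycerol minimal plates but normally on YPD.

If Set7 is far higher, keep it, using the best coding sequence if you compared several. If both are high, the NLS is not limiting with that guide. If both are low, examine the coding sequence, the scaffold and guide expression. A good score applies to GUT1 in this vector, so repeat the comparison if you later change the locus or promoter.

Change the order now, run this one pilot, and use the fraction you measure to decide how many colonies to pick per strain.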